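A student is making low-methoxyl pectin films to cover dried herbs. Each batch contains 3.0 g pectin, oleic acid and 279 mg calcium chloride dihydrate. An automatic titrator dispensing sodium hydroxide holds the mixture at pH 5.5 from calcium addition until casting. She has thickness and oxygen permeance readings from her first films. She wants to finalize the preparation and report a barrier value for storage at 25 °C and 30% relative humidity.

The titrator holds the pH at 5.5 even after the calcium goes in, and that detail guides all three answers.

**Question 1. Is the pectin sufficiently ionized to bind calcium?**

Yes. The ionized fraction is roughly 1/(1 + 10^(pKa − pH)). With a pKa of 3.5, this gives 1/1.01, or about 99%. Trouble arises without pH control, when calcium chloride can drive a mixture down to around 3.5. Only half the carboxyl groups are then charged, which probably limits bridging and lets more oxygen through.

**Question 2. Does she need a different calcium salt?**

No. Equimolar calcium acetate or propionate is useful in an uncontrolled mixture because it raises the pH to about 4.4–4.8. Her titrator already neutralizes the released acid, leaving almost nothing more to ionize. She should continue with chloride. Her dose is 279/147, or 1.9 mmol, which is a sensible amount, and increasing it could crack the films.

**Question 3. How should she finish the work?**

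She should dissolve the pectin in 75 mL water at 80 °C and mix in the oleic acid. With the titrator running, she adds the salt gradually in 25 mL water under vigorous stirring. She stirs for 30 minutes at 75 °C, cools the mixture, and verifies its pH at room temperature. She then spreads it evenly and dries it for 18 hours at 40 °C.

Next, she conditions films from independent batches at 25 °C and 30% relative humidity and measures their oxygen permeance under those conditions, since dry readings can flatter the barrier. She multiplies each value by that film's thickness and reports the mean permeability with its spread.

Evidence on counter-ions is inconsistent across laboratories, and the pH explanation remains unproven. Anyone wanting to check for a remaining salt effect can compare equimolar batches held at pH 5.5, but her result stands without that.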